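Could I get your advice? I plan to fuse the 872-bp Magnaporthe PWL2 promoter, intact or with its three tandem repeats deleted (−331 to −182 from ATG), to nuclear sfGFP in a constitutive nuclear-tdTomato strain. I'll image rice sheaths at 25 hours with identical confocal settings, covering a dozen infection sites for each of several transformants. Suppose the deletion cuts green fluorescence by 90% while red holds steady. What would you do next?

The first thing I'd consider is that removing 150 bp both takes out the repeats and moves everything upstream closer to the transcription start. Altered spacing, or damage to the core promoter, could lower expression without the repeats containing an activating element. However, fungal upstream elements often tolerate shifts of this size, and you retain the 181 bp nearest the ATG. I think lost activator sites are the likelier cause of a tenfold drop, and one replacement construct will help separate these explanations.

Integration site and copy number can also change reporter brightness, but they would have to disadvantage your independent deletion transformants consistently by about tenfold, which is unlikely. Similarly, PWL2 is induced during biotrophic invasion, so stalled infections could look dim green while staying red. You can see penetration and invasive hyphae in your images, though, and a deletion in a reporter gives no reason to expect delayed infection.

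I'd conclude that the repeat region is needed for most of this promoter's activity at 25 hours, and move on to replacement and rescue. Replace it with 150 bp of unrelated DNA of similar GC content, and in parallel put back one, two or three repeats, including a reversed array. I'd expect the spacer to stay dim and the repeats to restore expression, with rescue in reverse orientation pointing to enhancer-like activity. Then put the repeats upstream of a minimal promoter, alongside the minimal promoter alone, and compare mycelium, appressoria and invasive hyphae to see whether they are sufficient for infection-specific expression. Finally, scan the smallest active unit with short substitutions that preserve its length. That should give you a motif to search for in other effector promoters and to use as bait for the transcription factor.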